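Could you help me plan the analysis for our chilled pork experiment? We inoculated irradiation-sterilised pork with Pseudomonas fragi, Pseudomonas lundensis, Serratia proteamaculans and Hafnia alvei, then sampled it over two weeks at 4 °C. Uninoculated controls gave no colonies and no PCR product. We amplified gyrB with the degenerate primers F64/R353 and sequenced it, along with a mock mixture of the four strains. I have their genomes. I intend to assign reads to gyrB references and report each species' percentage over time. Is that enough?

All four of your organisms are Proteobacteria, and they are growing on sterilised meat, so your plan to count gyrB is right.

These primers need different handling when Firmicutes are present. In organisms such as Carnobacterium, Leuconostoc and Brochothrix, they also amplify the paralogue parE, which often supplies most of the reads. There, the two genes must be summed to avoid undercounting those species severalfold. Proteobacteria yield only gyrB with this pair, and your controls show no background flora, so you have nothing to pool.

I would proceed in the ordinary way.

1. Take the gyrB sequence from each of your four genomes, trim it to the amplified region, and label it by species.
2. Remove primers, filter on quality, denoise the reads, and remove chimeras.
3. Assign the variants to your references. Since you know the exact strains, genuine variants should match exactly or very nearly. Check the distance between the two Pseudomonas sequences and choose a cutoff that separates them clearly.
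4. Look over the unassigned reads as you would in any run. Identify any abundant unmatched variant, since it could indicate contamination during handling.
5. Calculate each species' proportion as its gyrB reads divided by all assigned gyrB reads in that sample, and plot the replicates over time.
6. Process the mock mixture identically and compare it with its known composition. This shows whether the workflow favours one strain, as it can with degenerate primers.
7. If you need absolute abundances, multiply each proportion by the total bacterial load. On a subset of samples, regress these values against species-specific qPCR on log scales and inspect the residuals for each species.

Describe the percentages as semiquantitative, and remember that a falling share can simply mean that another species grew faster. With those usual qualifications, a gyrB table will answer your question.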